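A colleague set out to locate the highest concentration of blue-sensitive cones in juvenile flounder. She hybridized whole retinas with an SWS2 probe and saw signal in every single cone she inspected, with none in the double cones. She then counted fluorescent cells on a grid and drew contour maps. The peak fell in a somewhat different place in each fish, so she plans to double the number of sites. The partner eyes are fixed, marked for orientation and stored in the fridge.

Her probe marks exactly the single cones, which she can recognize without it. That matters because wholemount hybridization appears to strip away photoreceptors, lowering densities and shifting peaks, and more sites cannot recover missing cells. She should keep the labelling as evidence of identity, mount the unhybridized partner retinas photoreceptor side up, and count single cones by shape at about 200 systematic random sites. Each count divided by frame area gives SWS2 cone density. The extent of loss in flounder is uncertain, so she should compare the two preparations region by region.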